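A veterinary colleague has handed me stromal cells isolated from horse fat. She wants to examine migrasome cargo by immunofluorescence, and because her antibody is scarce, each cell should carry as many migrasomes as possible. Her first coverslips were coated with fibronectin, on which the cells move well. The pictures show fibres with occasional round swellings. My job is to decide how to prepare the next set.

I should not take good movement as proof of good yield. Human marrow stromal cells also build migrasomes where an edge recedes while the cell remains in place, and for them poly-L-lysine tends to beat fibronectin, laminins and collagen IV. A stronger grip on the fibres probably explains it. The evidence is slim even there, and horse fat cells may behave differently, so I need a direct test.

The essential thing is to vary the coating material. I will prepare poly-L-lysine and fibronectin, each at 5 µg/cm². With 0.25 mL spread over 2.5 cm², both solutions should be 50 µg/mL.

I will seed early-passage cells well apart, fix after 24 hours and use wheat germ agglutinin to spare her antibody. Each image must include the full surrounding network. I will also confirm some swellings with a TSPAN4 reagent validated for horse.

Across three independent runs, I will score over 150 cells per replicate for the fractions with fibres and with migrasomes, and over 50 for counts. She gets whichever coating consistently gives the higher median count.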